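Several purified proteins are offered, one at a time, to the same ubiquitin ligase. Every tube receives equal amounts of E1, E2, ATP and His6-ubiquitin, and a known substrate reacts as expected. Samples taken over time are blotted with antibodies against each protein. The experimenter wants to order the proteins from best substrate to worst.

A molecule leaves the unmodified band U when it receives its first ubiquitin. On an unsaturated blot, conversion is therefore 1 − U(t)/U(0). Antibody sensitivity cancels in this ratio, whereas it remains in ladder intensity.

Let r(i) be the initial ligase-dependent conversion rate of protein i with untagged ubiquitin. Write its rate with His6-ubiquitin as f(i) × r(i), where f describes the tag's effect. Comparing A with B gives:

Observed ratio = [r(A)/r(B)] × [f(A)/f(B)].

Sharing reagents cancels the tag only if f(A) equals f(B). Yet f can be near one for one substrate and far smaller for another, which can reverse their order. Replication preserves f, and a positive control reveals nothing about another protein's f.

It follows that ranking should use untagged ubiquitin, where f is one by definition. To interpret an existing weak signal, measure weak and strong substrates with both ubiquitins under otherwise identical conditions. Selective recovery indicates bias, similar gains suggest a general reagent defect, and no recovery points elsewhere.

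The sparse evidence supplies no typical value of f, so it must be measured for each candidate.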